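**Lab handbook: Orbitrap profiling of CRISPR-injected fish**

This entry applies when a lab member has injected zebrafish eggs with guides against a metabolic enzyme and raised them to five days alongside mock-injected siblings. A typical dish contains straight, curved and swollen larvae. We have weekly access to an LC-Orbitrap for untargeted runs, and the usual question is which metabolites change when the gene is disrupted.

1. **Test one, two and ten larvae per tube first.** Labs report mixed results, and the supporting evidence is from a Q-TOF. Compare filtered counts, precision and the metabolites you need on our instrument.
2. **Use one larva per replicate unless singles clearly lose coverage.** With sensitive detection, one can match ten. Combining curved and straight animals would average potentially different metabolic states.
3. **Score and freeze each animal separately.** Take 8–12 per group, spanning the phenotypes, so that every profile has a known morphology.
4. **Extract uniformly to keep samples comparable.** Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge.
5. **Pool spare controls for quality control.** Dilute to one larva equivalent and run about five aliquots per batch, with blanks and a 50–200% dilution series. These reveal background and unreliable features to discard.
6. **Divide by the batch reference median, then the sibling control median.** This reduces batch and clutch differences.
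7. **Mark phenotypes on the PCA plot.** Severe defects may dominate early components, leaving subtler patterns in later ones.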